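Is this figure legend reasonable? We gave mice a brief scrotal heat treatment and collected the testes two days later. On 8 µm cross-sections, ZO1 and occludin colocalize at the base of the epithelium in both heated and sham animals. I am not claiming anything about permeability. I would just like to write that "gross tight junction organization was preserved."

Best answer: A cross-section cuts the Sertoli junctional mesh edge-on, so intact and shattered networks can both show basal colocalization. Even "gross" therefore claims too much. Write that both proteins remain near the basement membrane.

To judge organization, tease out fresh tubules, fix them and stain them whole for ZO1. Take confocal stacks from the surface and project only the near wall, because the far wall can mask breaks. Compare continuous outlines with disconnected fragments across several regions per mouse. Shams processed alongside must show a connected mesh.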